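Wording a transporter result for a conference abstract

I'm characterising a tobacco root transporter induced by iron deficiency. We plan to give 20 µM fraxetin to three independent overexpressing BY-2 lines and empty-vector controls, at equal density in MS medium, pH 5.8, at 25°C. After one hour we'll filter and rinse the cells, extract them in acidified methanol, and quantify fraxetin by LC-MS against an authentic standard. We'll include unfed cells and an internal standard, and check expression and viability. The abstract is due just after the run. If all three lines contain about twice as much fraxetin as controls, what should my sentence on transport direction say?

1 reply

Your sentence depends on how well extracted fraxetin represents the fraxetin that entered. Three independent lines at equal density, with viability checked, make a clonal quirk or leaky cells unlikely. Passive entry will occur, since fraxetin is mostly uncharged at pH 5.8, but your controls share that background. Fraxetin can also bind iron and oxidise in MS medium, which lowers the effective dose, though that too should be similar across lines.

What happens inside the cells is harder to dismiss. Reading accumulation as import works for substrates that stay intact, or for radiolabels that are counted whatever they become. Tobacco cells readily glucosylate hydroxycoumarins and store the products in the vacuole, and an hour at 25°C allows plenty of conversion. Much of the absorbed fraxetin could become fraxin or related glucosides. Ordinary extraction in acidified methanol will not reliably cleave those, and your LC-MS measurement of the parent will miss them. Neither the internal standard nor the unfed cells corrects for that.

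You could therefore be doubling a small leftover pool. Faster import would do that, but so could slower conjugation or altered vacuolar storage, with total content unchanged or even lower. For illustration, 5 units free plus 95 conjugated, against 10 free plus 60 conjugated, looks like doubled accumulation in cells that actually hold less. All three lines would agree if the transgene caused the shift. Import remains the likeliest single explanation, but I would not be confident enough to print it on the parent signal alone.

Split each extract, evaporate one portion, treat it with β-glucosidase in buffer, and measure total fraxetin in the same run, using a fraxin spike to confirm cleavage. If the total also rises, write, "Overexpression increased total cellular fraxetin, consistent with a role in uptake." For the result exactly as you describe it, submit, "Three overexpressing lines contained approximately twice as much free fraxetin as controls; the direction of transport remains to be established."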